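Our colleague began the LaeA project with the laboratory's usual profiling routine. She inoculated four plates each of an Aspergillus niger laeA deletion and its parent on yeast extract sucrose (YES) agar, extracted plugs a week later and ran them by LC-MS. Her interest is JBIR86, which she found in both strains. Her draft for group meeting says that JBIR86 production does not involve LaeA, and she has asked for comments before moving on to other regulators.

The measurement is reasonable, but it supports only the statement that LaeA is dispensable for JBIR86 on YES. That medium allows JBIR86, asperrubrol and atromentin to be made without the regulator, whereas all three need it on Czapek yeast autolysate (CYA) agar. A routine chosen for generous production can thus conceal a regulatory phenotype. Reprocessing her extracts would not recover it.

She should regrow both strains on CYA for seven days at 25 °C in the dark, along with a complemented strain, and extract them as before. Fresh YES plates alongside would be worthwhile, since the effect has been described in just one lineage.

If the parent makes JBIR86 on CYA, the deletion loses it and complementation restores it, she can report dependence on CYA. If neither parent nor deletion makes it, the question remains open. If it persists, she should try a leaner medium. She should also check pH, because weaker acidification in the mutant could act indirectly. Other regulators can wait until these plates are read.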